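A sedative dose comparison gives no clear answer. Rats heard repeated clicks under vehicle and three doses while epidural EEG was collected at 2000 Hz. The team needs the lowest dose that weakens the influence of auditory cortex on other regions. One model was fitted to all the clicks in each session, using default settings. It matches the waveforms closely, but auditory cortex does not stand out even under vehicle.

Suspect overfitting before interpreting the doses. At this rate, a General Linear Kalman Filter fitted jointly with adaptation constants near 0.02 can hide a driver among false links despite excellent fit. Refit each click separately, with both constants at 0.02 to 0.05 and enough lags to span the longest delay. Calculate squared partial directed coherence per click, then average, accepting slightly delayed peaks. Resume the dose comparison once auditory outflow under vehicle exceeds the runner-up's, with a positive 95% bootstrap interval across rats. These settings are provisional, so try nearby values too.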